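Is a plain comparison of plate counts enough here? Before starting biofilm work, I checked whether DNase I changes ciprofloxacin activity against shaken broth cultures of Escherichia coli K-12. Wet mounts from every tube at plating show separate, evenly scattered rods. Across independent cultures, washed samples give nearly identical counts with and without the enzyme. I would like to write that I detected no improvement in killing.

Comparing log counts is the standard analysis, and its weakness is that a cluster and a lone cell each produce one colony. When an enzyme breaks clusters apart, as can happen in staphylococcal biofilms, the added colonies can offset extra killing. Your bacteria were already separate rods in every tube, so DNase had no clusters to break. Go ahead and report the difference in mean log10 CFU with its confidence interval. Your wording is justified for these broth cultures.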